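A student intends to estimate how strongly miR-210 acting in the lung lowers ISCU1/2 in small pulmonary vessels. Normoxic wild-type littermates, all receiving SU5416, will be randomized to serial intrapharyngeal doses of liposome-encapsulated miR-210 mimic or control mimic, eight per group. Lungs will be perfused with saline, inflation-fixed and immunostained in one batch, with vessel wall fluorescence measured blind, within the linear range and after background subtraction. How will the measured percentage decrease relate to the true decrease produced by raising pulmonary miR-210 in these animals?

Within the linear range, background-subtracted fluorescence is proportional to the amount of ISCU1/2 stained, so the unknown scaling factor cancels when one group is divided by the other. Staining in one batch keeps that factor common to both groups, while saline perfusion removes fluorescent blood cells and blinding guards against biased vessel selection.

One might wonder whether SU5416 or the liposomes alter ISCU1/2 themselves. Both groups receive them, however, and the control mimic accounts for the general effects of delivering RNA, so the difference is attributable to miR-210. Normoxia also avoids hypoxic induction of endogenous miR-210, and airway dosing concentrates the mimic in the lung. Some vessel cells will take up more than others, but that is part of the true effect in these animals.

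The measured percentage decrease should therefore approximate the true decrease, with the sampling error expected from eight mice per group and no substantial bias in either direction.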